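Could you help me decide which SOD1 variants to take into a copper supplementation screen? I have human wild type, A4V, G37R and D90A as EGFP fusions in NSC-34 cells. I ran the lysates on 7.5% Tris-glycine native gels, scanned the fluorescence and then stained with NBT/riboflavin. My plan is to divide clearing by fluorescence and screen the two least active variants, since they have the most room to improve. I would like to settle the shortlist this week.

Remeasure the variants as SOD1-tdTomato fusions before choosing. On these gels, SOD1-EGFP migrates too close to endogenous mouse SOD1 for accurate densitometry. Host enzyme adds clearing without fluorescence, so your weakest variants could look healthy and miss the shortlist.

The evidence that tdTomato separates better is qualitative, so confirm that untransfected cells and inactive G85R-tdTomato give no clearing at the fusion positions. Then divide background-subtracted fusion clearing by matching fluorescence, excluding the host band, and rank variants relative to wild type on that gel. Keep your EGFP constructs for imaging and denaturing immunoblots.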